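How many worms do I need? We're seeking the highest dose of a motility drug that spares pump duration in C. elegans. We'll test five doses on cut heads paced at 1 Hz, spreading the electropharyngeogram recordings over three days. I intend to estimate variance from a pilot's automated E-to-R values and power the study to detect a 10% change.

Best answer: Your calculation rests on an interval that omits the end of the event. Replication reduces noise, but no sample size reveals a change lying outside the measured span.

R marks corpus repolarization, leaving the terminal bulb's remaining contraction untimed. You could therefore approve too high a dose. Nemadipine-A, for example, can prolong paced wild-type pumps while E-to-R looks steady. Labs don't all agree on this, so check it with your drug.

Include vehicle and the top dose in the pilot, and hand-mark the later r spike, blind, to obtain E-to-r. Calculate sample size from the variance of those per-animal values, then add animals to cover the fraction with no scorable r. If r is often missing, or less visible in one group, budget for grinder video too. Choose the dose on full pump duration.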